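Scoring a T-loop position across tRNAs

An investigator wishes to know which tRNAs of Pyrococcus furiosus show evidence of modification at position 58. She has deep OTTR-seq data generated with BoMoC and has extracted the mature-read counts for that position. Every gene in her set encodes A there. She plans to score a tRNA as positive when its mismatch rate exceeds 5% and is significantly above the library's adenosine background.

Her plan is appropriate. A single 5% cutoff causes trouble when the positions being scored include G or C. Those bases have higher background, can pass significance tests while unmodified, and need a cutoff of about 10%. Here every reference base is A, for which 5% is the normal starting value. The GC content of the remaining tRNA gives no reason to raise it, and doing so could lose partially modified sites.

She can therefore proceed directly. The background t is the 75th percentile of rates across all mature tRNA adenosines. For k mismatches among n reads at position 58, she calculates p = BetaCDF(t; k + 1, n − k + 1) and makes the Benjamini–Hochberg correction. A tRNA is positive if its rate is above 5% and its adjusted p is below 0.05. Significant signals at lower rates remain tentative.

The routine cautions apply. A strong signal at position 57 warrants a look for spillover, although both neighbors can truly be modified. A positive result is consistent with m¹A58, but the rate alone does not prove that chemistry.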